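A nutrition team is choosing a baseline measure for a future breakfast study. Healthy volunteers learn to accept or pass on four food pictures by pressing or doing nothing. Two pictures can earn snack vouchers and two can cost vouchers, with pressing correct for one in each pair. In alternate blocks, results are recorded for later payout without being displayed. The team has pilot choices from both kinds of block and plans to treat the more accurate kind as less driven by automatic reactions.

**1. Does higher accuracy imply less Pavlovian bias?**

No. When results are concealed, pressing may decline chiefly for pictures that threaten a loss. Correct passes on those pictures can increase more than correct presses decrease. Accuracy then improves, yet both changes enlarge the bias. The team should expect the concealed blocks to give the higher bias score.

**2. What should the team calculate?**

Within each volunteer and block, it should sum press-to-earn and pass-to-avoid accuracy, then subtract press-to-avoid and pass-to-earn accuracy. It should compare block types in a mixed model that includes centered block number and, if estimable, a participant slope for block type. Each type needs its own baseline, reported with all four accuracies to show what moved.

**3. Would a higher score prove stronger automatic reactions?

It would not. Feeling less control could strengthen them, but simple reluctance to press can mimic this when press-to-earn stays near ceiling. Control ratings and models separating go bias from Pavlovian weight would help. Support for the effect is still slim, so the pilot should confirm it with food cues.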